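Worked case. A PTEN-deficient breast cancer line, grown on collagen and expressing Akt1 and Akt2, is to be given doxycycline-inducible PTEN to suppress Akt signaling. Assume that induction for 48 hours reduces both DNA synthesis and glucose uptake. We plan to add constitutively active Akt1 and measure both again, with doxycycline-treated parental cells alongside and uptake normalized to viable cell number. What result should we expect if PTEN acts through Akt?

Slower growth could masquerade as lower uptake, but normalizing to viable cells removes that difficulty.

Now count what is taken away and what is returned. A whole family loses its activating signal, and a single member is supplied. Closely related enzymes often differ in location or substrates, so the one supplied may be unable to cover for the rest. Their outputs then remain depressed beside a perfectly convincing rescue of its own.

In this case Akt1 is returned while Akt2 stays quiet. Both readouts might recover, particularly if an abundant construct takes over its relative's work. But Akt2 is prominent in glucose handling in other tissues, so it would be unsurprising to see DNA synthesis recover and uptake stay low. For this line that is only a suspicion. It is enough to show that the hypothesis does not require a complete rescue, and that calling uptake "Akt-independent" could discard a real part of Akt's role.

If only one readout returns, put a division of tasks between isoforms high on the list, and test it before looking elsewhere. With PTEN uninduced, apply two chemically distinct pan-Akt inhibitors and see whether both reproduce the unrescued effect. Knock down PTEN during induction to confirm that the effect runs through this shared regulator. Then knock down Akt1 and Akt2 in separate cultures, verify specificity by immunoblot, and run both assays together. If the unrescued readout tracks Akt2, try restoring it with active Akt2 during induction. Prefer a separate pathway if confirmed pan-Akt inhibition leaves it untouched, or if supplying both active isoforms still fails.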